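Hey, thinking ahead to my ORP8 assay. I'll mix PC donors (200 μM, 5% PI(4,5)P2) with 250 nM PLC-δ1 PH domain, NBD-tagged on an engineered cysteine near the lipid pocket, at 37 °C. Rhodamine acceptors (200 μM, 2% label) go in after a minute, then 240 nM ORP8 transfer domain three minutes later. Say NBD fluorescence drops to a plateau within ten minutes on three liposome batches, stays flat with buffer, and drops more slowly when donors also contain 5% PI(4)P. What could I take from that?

I start with what makes NBD dim here. It is bright when the PH domain sits on a donor, and loses signal either by leaving the membrane or by landing near rhodamine. Delivery of PI(4,5)P2 to acceptors would therefore lower it, but could I get the same drop without delivery?

ORP8 might simply extract the lipid and hold it. The donors contain 10 μM PI(4,5)P2, about 5 μM of it on the outer leaflet, so 240 nM protein could sequester only about 5%. That is too little for a substantial drop. Fusion or extensive docking could also bring the dyes together, but I would not expect either from an isolated transfer domain with nearly pure PC acceptors. Without transfer, I would expect a small step at most.

Next I wonder whether the labelled mutant still reads the right lipid. The PLC-δ1 PH domain strongly prefers PI(4,5)P2 to PI(4)P and barely binds PC. A nearby dye could shift its affinity, but a dead sensor, or one binding mainly bulk lipid, would give little ORP8-dependent change. To fake the slowing, it would need to bind PI(4)P nearly as well as PI(4,5)P2, a large and unlikely loss of selectivity. Even then, ORP8 also moves PI(4)P, so that lipid would not simply anchor the sensor on donors. Competition for ORP8's pocket is the simpler explanation.

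I would take this as good evidence that the ORP8 domain transfers PI(4,5)P2 between these liposomes, and that PI(4)P slows it, most likely as a competing cargo. To turn fluorescence into amounts, I would use a standard with 2.5% PI(4,5)P2 in each population, with and without PI(4)P, since a plateau alone does not establish equal sharing. The result shows a capability in vitro and leaves open how much ORP8 uses it in cells.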